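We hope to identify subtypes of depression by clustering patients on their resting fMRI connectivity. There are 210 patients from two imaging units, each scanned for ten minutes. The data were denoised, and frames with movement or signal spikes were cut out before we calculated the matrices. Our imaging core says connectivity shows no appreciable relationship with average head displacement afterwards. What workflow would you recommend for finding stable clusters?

Make sure you would not be clustering on lost frames. Average displacement after scrubbing ignores the removed frames, so heavily cut scans can pass your core's check and still form a stable, spurious subtype.

Within each unit, correlate every connection across patients with frames scrubbed and proportion retained, which give the same test for your equal-length scans, and with mean displacement. Permute each measure to get a null density, and seek more than 95% shared area with the observed density every time.

If anything fails, revisit denoising and inspect the scans. Remove unusable images and outliers beyond three interquartile ranges below the first quartile of retention or above the third quartile of motion. Retest, then consider dropping the lowest-retention patients individually until all pass. Prefer new denoising to many exclusions.

Lock the sample and report overlaps before and after. Then adjust for unit, cluster, and assess stability by resampling patients. This conventional cutoff cannot guarantee unbiased subtypes, so also compare retention between your final clusters.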